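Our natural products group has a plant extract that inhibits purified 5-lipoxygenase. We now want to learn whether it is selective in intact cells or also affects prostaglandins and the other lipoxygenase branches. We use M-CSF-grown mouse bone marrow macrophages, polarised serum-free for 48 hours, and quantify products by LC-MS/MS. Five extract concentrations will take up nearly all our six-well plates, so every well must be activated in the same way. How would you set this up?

You can only judge selectivity among pathways that are measurably active. Standard ionophore treatment, meaning 2.5 µM A23187 for 15 minutes, may give you little to inhibit in these macrophages. Use ready-made, sterile-filtered Staphylococcus aureus-conditioned medium, which typically produces a considerably larger response across COX and 5-, 12- and 15-LOX.

Put the cells in 1.5 mL PBS containing 1 mM calcium chloride and pretreat with extract or solvent. Add conditioned medium to 1% v/v, always from the same batch, and leave for 3 hours at 37 °C. Unstimulated controls receive 1% uninoculated broth. Collect the liquid into 3 mL ice-cold methanol with deuterated standards, chill at −20 °C for over 2 hours, and follow with centrifugation, acidification and C18 cleanup.

Other groups have had mixed outcomes, so run one plate without extract first. Normalise to protein and confirm that stimulated divided by unstimulated output clearly exceeds one for every class. If it does not, vary dose and timing. Include a cell-free blank, and measure viability throughout so that cell loss is not read as inhibition.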